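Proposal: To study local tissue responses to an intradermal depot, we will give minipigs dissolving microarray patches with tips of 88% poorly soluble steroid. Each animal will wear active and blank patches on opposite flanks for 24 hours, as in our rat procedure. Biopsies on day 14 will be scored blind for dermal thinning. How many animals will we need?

Review: Your effect size depends on a process finishing within a period chosen for a different animal. Where it runs more slowly, delay will be recorded as no effect. Splice-altering morpholinos illustrate this in cultured retinal tissue, where an early harvest misses activity that builds for weeks.

Your slow step is tip dissolution. If you interrupt it, normal biopsies could be read as evidence of safety when the skin had scarcely been dosed, however many animals you used.

Such tips can take days to dissolve in living minipigs despite working in rats, and 24 hours may leave almost no depot. Before calculating numbers, establish wear in live minipigs, trying 24, 48 and 72 hours. Assay application-site skin, and base the calculation on the shortest tolerated wear that clears the tips, brings patch residue to a plateau and sustains plasma drug after removal.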